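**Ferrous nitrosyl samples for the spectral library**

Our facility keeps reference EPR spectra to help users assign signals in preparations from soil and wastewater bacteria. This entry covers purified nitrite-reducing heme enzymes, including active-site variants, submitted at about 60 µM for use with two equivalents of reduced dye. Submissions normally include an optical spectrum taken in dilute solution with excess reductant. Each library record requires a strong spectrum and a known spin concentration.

1. Rehearse the reaction at 10 µM enzyme, keeping the ratios below. If a stable nitrosyl appears quickly without donor, simply mix and freeze. Otherwise, note when the heme spectrum settles after donor addition, since these times are not established for every protein.
2. Dissolve diethylamine NONOate at 20 mM in anaerobic dilute NaOH, at pH 11 or above. Alkali holds back NO release.
3. Incubate 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7, for 30 minutes to get reduction under way. Freeze a portion for comparison.
4. **Add the donor to 1.8 mM.** This step matters most. With the dye exhausted, a leaky enzyme may be only a third to a half occupied, and surplus NO reverses the leak.
5. **Cap and wait 60 minutes before freezing anaerobically.** Variants fill slowly, probably because reduction depends on the proximal ligand detaching.
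6. Measure spins against Cu-EDTA near 100 K without saturation, to verify occupancy. Label the record as donor-treated, because the species may not be a catalytic intermediate.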